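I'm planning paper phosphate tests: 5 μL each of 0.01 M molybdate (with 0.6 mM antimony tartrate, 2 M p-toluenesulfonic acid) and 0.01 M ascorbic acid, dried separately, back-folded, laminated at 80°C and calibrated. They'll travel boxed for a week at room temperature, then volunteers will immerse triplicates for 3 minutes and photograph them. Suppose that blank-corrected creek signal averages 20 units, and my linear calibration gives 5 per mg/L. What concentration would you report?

I'd report about 4 mg/L, since 20 divided by 5 is 4, on the same basis as your standards (phosphate or phosphorus) and with the spread of the triplicates.

The thing I'd think about is whether the calibration survives the week in transit. Ascorbic acid does oxidise, but yours is dry, laminated and in the dark, which slows that considerably. And how much could you afford to lose? Each zone holds 50 nmol, while roughly 5–10 μL of creek water at 4 mg/L brings only about 0.2–0.4 nmol of phosphate. That is around a hundredfold excess or more, so a modest loss should barely affect the colour. Molybdate is comfortably in excess too.

Could the molybdate turn blue by itself? That mainly happens when it sits in solution with the reductant or in strong light, and you've dried the two separately and boxed them. Any faint background would also appear in the blanks and be subtracted. A week stored that way shouldn't materially change your answer.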